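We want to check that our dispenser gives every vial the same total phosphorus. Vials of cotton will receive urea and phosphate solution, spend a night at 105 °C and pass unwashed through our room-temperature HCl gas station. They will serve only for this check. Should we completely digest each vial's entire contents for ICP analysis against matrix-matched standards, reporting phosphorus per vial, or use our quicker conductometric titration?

Best answer: Acid and sodium can bias ICP signals, but your matched standards account for that.

You are feeding a briefly heated, unpurified mixture into another reagent, so surviving ingredients may cause side reactions. Indeed, expect this cotton to blacken irreversibly, probably because of urea residues. Anyone wanting nanocrystals would need to cure for two to three days, until mass loss ended.

To affect your answer, though, blackening would have to remove phosphorus or hide it from the assay. Phosphate doesn't evaporate under these conditions, nothing is poured away, and complete digestion recovers it from black and white solids alike.

Keep the overnight schedule and choose ICP, since titration would also respond to retained acid and ammonium. Digest each whole sample, make it up to a fixed volume and compare phosphorus per vial.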